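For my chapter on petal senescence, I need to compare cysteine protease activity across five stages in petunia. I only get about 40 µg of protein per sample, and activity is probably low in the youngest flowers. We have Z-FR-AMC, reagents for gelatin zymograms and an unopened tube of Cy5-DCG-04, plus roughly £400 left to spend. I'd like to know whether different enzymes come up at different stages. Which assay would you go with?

I'd use the Cy5-DCG-04. It resolves active papain-family proteases as separate bands, so you can see which appear at each stage, and it needs little protein.

Extract without protease inhibitors, adding PVPP to remove phenolics. Label 10 µg in 20 µl of 50 mM sodium acetate, pH 5.5 to 6, with 2 mM DTT and 1 µM probe for two hours at room temperature in the dark. Pretreat a matching aliquot with 50 µM E-64 for 30 minutes, and count only bands that disappear. Run a 12% gel, scan for Cy5, then stain for loading. Pilot this on spare young and senescent petals, then aim for three biological replicates, with all five stages on each gel.

If background hides faint bands in the pilot, try hydrolyzing the probe's ethyl ester just before use (10 mM NaOH, 10% DMSO, one hour), as the free acid can be more selective. Proteases may differ in which form they prefer, so compare both and use one throughout.

Z-FR-AMC is the better choice if the youngest flowers give no bands. It is sensitive enough to try on 1 to 2 µg per well, with an E-64 control, but sums the enzymes together. I'd skip zymograms, which only show enzymes that survive SDS and digest gelatin.

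Spend the money on E-64 and qPCR primers for candidate genes, since one band can hide several proteases. Record protein yield per corolla as well, because total protein falls during senescence and can inflate activity per microgram.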